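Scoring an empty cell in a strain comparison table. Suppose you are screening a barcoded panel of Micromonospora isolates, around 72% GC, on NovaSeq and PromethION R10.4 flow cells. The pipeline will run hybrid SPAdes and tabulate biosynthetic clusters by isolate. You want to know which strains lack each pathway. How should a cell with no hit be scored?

Likely difficulty: At this GC content, assemblies founded on short reads can drop complete clusters despite plentiful long reads. SPAdes uses the latter chiefly to untangle its short-read graph. Cluster loss is established for Pseudonocardia with earlier nanopore chemistry, and findings vary among laboratories, so examine each of your isolates directly.

Test: Reassemble each barcode in Canu using only long reads, ideally at about 70×, after excluding those under 500 bases or mean quality 9. Short-read polishing adds little once R10.4 depth reaches about 40×. Align the result to the SPAdes contigs at the DNA level, ignoring contaminants and duplicated ends. Annotate both, since the long-read version can also miss a cluster call or small plasmid.

Fix: Where SPAdes lacks stretches with unbroken long-read coverage, switch to the Canu sequence and retain any hybrid-only sequence that reads support. Otherwise, keep the SPAdes assembly.

Scoring: Map raw long reads to a close relative with the pathway. Score coverage throughout as present. Score absent when both assemblies lack it and only its flanks have specific coverage. Enter unresolved cases as "not detected in this assembly", naming the assembler.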